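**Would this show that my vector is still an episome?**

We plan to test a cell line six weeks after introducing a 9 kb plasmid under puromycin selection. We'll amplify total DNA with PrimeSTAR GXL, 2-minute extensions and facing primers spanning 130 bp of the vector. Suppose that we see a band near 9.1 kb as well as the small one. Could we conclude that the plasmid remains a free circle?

**Best answer**

You would be inferring a molecule's shape from the order of its sequences. PCR only requires that one primer site be followed, at a reachable distance, by the other. Going round a circle satisfies that, and so does crossing from one repeat into the next. A head-to-tail array in a chromosome could thus give your band, and you would wrongly call it episomal.

Don't dismiss the band as an artefact, though. With GXL, a pair like yours on an 8-11 kb circle yields the full circle plus the 130 bp overlap, almost as readily as outward primers do. The short product doesn't overwhelm it, for reasons still unknown. One isolated linear or integrated copy cannot give it.

Purify and sequence the long band, expecting the entire vector with an internal copy of each primer site. If that is what you find, report "circular or tandemly repeated". To distinguish them, run a Southern blot after digestion with an enzyme that doesn't cut the vector, with the free plasmid alongside for comparison.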